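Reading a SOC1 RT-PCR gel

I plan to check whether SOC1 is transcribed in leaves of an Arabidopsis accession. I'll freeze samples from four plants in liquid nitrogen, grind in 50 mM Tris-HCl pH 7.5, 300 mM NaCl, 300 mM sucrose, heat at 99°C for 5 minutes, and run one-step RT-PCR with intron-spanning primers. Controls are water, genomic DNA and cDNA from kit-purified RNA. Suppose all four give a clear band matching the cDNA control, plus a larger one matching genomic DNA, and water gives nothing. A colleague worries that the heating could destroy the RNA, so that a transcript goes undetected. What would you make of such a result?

The colleague's concern has a chemical basis. Heat promotes RNA hydrolysis, especially with divalent metals present, and leaf RNases can act during grinding and may survive heating. To hide the transcript, however, these processes would have to leave almost no molecules intact across the amplified region. Five minutes near neutral pH without added magnesium is likely to cause only partial damage, and RT-PCR needs few surviving templates. More decisively, degradation weakens or removes a band. It would complicate a negative result, but cannot explain a clear spliced-size product in all four plants.

The other question is whether that product could come from something besides leaf RNA. Genomic DNA is certainly present in a crude extract, but it retains the intron and accounts for the larger band, as its control shows. A nonspecific product would have to match the cDNA control by coincidence while being absent from the genomic control. Carry-over of control cDNA would have to reach all four samples while sparing the water. Neither is likely, although sequencing the band or omitting reverse transcription would provide formal confirmation if wanted.

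The result therefore supports the straightforward reading that SOC1 is transcribed and spliced in the leaves of this accession, at the age and under the conditions sampled. Enough RNA survived the heating to be detected, and the larger band is the expected co-amplified genomic DNA. Band brightness should not be read as expression level, because this is an endpoint reaction with competing templates and unknown RNA recovery, but the presence or absence question is answered.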